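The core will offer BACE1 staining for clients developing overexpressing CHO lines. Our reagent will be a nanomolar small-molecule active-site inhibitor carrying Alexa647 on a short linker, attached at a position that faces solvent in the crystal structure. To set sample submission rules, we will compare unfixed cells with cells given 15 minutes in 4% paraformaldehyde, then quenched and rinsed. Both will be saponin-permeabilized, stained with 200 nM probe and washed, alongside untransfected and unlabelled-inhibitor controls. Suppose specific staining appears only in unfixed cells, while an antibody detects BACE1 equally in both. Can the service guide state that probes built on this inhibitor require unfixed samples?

Your untransfected and competition controls would establish that the signal in unfixed cells reflects binding at the BACE1 active site. Equal antibody staining argues against loss of the protein on fixation, and poor permeabilization is unlikely when both samples receive saponin and a much larger reagent reaches its target. Many BACE1 inhibitors bind best at acidic pH, but saponin should collapse endosomal gradients in both samples, so that is also an unlikely explanation in a shared staining buffer.

Fixation would therefore be preventing this probe from binding, but your proposed statement depends on why. Formaldehyde might modify the binding pocket or lock the flap over it, excluding the inhibitor itself. It might instead leave the pocket functional while cross-linking nearby residues and neighbouring proteins around its entrance. Alexa647 is bulky and highly charged, and a short linker holds it close to that entrance. An attachment point that faces solvent in a crystal of unfixed protein need not have the same clearance in a cross-linked cell. In that case, the same inhibitor with a longer linker or smaller label could still work.

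Your controls cannot separate these explanations. The antibody reports that its epitope survives, which says little about the space around the active site. The unlabelled inhibitor is detected only through displacement of the probe, so in fixed cells, with no specific signal to displace, you cannot tell whether it binds.

Extending the rule to every probe built on this inhibitor thus risks blaming the inhibitor for a limitation of one conjugate, and needlessly ruling out fixed submissions later. Have the guide say that the current short-linker Alexa647 probe requires unfixed samples under your protocol, because it gave no specific staining after 15 minutes in 4% paraformaldehyde.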